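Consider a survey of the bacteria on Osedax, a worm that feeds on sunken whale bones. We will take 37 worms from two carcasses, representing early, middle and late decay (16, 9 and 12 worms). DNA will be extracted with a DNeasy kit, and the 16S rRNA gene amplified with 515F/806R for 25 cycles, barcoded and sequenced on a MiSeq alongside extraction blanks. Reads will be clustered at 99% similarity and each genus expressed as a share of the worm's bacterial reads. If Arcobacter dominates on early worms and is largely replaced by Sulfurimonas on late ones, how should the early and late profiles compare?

The profiles should differ clearly, with Arcobacter taking the largest share of reads on early worms and falling to a minor share on late worms, where Sulfurimonas becomes prominent. The 16 early and 12 late worms should therefore tend to form separate clusters in a Bray–Curtis ordination.

Genera with more 16S gene copies do yield more reads per cell, so read shares are not exact cell shares. To create a false succession, however, that bias would have to change greatly between stages. Copy number is fairly stable within these genera, each carrying a handful of copies, and all worms are processed alike. If Arcobacter yielded twice as many reads per cell, the Arcobacter-to-Sulfurimonas ratio would be doubled at both stages, leaving the fold change in that ratio untouched.

The result thus indicates a real turnover in community composition, from Arcobacter early to Sulfurimonas late. This would fit a habitat shifting from fresh organic matter towards sulfide-rich conditions that favour sulfur-oxidising autotrophs.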